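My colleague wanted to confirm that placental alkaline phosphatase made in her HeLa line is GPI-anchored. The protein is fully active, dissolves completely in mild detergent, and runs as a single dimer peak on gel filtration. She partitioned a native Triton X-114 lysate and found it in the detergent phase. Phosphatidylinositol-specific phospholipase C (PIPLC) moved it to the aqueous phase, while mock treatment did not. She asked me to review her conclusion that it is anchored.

Her conclusion holds, and the native assay was the right choice.

Native partitioning misleads when a protein is misfolded or detergent-insoluble. Aggregates probably bury the lipid, leaving some anchored material in the aqueous phase. Such samples need 3 M guanidine before the first separation, followed by removal of the guanidine so that PIPLC can act. Her phosphatase is an active, fully soluble dimer, so there are no aggregates to open up. Denaturation would only add handling and a risk of inhibiting the digest.

She also included the comparison that matters. A transmembrane protein would enter the detergent too, but PIPLC would not release it. A shift that appears with enzyme and is absent from the mock tube supports a GPI anchor.

For the figure, she should show equal proportions of both phases from both tubes and point mainly to the loss from detergent. The aqueous band may look weaker than expected because delipidated protein binds PVDF poorly. She can report the protein as anchored on the experiment she has done.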